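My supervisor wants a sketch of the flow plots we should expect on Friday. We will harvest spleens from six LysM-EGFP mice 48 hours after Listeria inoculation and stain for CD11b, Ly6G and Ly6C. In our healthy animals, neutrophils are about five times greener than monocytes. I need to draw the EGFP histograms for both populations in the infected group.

I will draw two largely overlapping peaks, with a median ratio near one. Copying our fivefold gap would assume that brightness is fixed by cell type, but it follows lysozyme promoter activity, and these populations converge in established splenic Listeria infection. The evidence is limited and qualitative, so I won't promise an overlap percentage. On Friday I will define both populations by surface markers alone, then compare their EGFP with healthy controls at identical settings. Brightness can name a cell only under conditions where that check shows separation.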